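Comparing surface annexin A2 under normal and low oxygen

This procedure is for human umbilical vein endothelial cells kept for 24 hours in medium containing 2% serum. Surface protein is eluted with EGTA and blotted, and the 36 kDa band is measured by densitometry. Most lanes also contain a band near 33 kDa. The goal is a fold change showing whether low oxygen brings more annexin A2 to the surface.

1. Include both 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin throughout both incubations, because clipping makes the 36 kDa band understate surface protein.
2. Never rely on one inhibitor. A chymotrypsin-like activity, probably from serum, can generate most of the 33 kDa band, but plasmin makes a similar fragment, so blocking either leaves cleavage.
3. Run untreated and single-inhibitor controls, because the supporting evidence covers only one endothelial line.
4. Calculate the fold change only when signal below 36 kDa is very faint, since unequal clipping can mimic altered display.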